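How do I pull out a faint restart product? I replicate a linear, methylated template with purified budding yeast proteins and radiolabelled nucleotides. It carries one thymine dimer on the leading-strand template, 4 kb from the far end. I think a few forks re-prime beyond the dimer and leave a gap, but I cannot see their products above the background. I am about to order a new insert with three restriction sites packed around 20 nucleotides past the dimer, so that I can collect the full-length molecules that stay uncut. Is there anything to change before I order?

Best answer: Spread those sites out. Lagging-strand daughters can survive cutting at 20 nucleotides, whereas re-priming gaps can exceed 85. Put unique sites for different duplex-specific enzymes at roughly 20, 50 and 85. These distances rest on limited evidence, so digest with DpnI plus the nearest one, two or three enzymes. Run native, then denaturing, electrophoresis, and choose the shortest window that removes Okazaki fragments but retains stalled and restart strands. Shorter gaps are lost, making this a lower bound. Showing duplex DNA far downstream cannot replace strand analysis, because lagging-strand daughters are duplex there too.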